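Tiny skin spikes on a zebrafish's jaw are capped with dead cells that soak up calcein, the dye used to follow bone formation. I read that as the caps drop off and regrow, the bone appears to lose and regain mineral.

Then there is γGT-Cre, a tool for deleting genes in mouse kidney. It can also delete them in the spine, possibly causing deformities that pass for consequences of kidney trouble. Each tool has an unnoticed second target that may feed straight into the measurement.

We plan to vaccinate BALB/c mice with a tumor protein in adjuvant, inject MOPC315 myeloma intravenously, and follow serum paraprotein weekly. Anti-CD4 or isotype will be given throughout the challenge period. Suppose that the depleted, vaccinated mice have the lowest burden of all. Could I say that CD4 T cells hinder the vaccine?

My intended target is the T cell, but my counterpart to skin and spine would be the myeloma, the very thing I measure. Antibody damage to it could outweigh lost protection and make helpful cells appear harmful.

Indeed, MOPC315 is said to express CD4, and anti-CD4 probably inhibits it directly, though the evidence is sparse and removal of regulatory T cells could also explain slower growth. I would have to report the role as unresolved. To avoid that, I will stain our stock and recovered tumor beforehand with the depleting clone. If either is positive, I will replace depletion with transfers of negatively selected immune T cells into naive mice, comparing protection with and without CD4 cells.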